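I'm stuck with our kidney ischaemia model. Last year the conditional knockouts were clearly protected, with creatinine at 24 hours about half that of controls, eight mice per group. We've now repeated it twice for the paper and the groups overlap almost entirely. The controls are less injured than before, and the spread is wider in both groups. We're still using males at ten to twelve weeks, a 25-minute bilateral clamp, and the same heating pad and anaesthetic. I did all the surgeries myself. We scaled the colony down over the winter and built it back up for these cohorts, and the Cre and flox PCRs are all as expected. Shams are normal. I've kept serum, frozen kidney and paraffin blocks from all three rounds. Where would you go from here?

I would first restore the injury in your controls, since a mild, variable insult can hide protection. There are three main suspects.

1. The ischaemia may be milder, most likely through lower body temperature, even with the same pad. Hold 36.5 to 37 °C with a rectal feedback probe, replace the clamps, which weaken with use, and confirm uniform darkening and reperfusion. Pilot 25, 28 and 31 minutes in about four controls each.
2. The winter bottleneck may have shifted the genetic background. Send frozen tissue from all three rounds for a SNP panel, and check that controls were littermates. If it has shifted, backcross or recover earlier stock. Also type each mouse by PCR for intact and deleted Nnt, a mitochondrial redox gene defective in B6J, since lines with mixed founders can carry either allele despite a B6J label. A difference between rounds or groups would be a confounder to report, though it wouldn't prove that Nnt changed the injury.
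3. Deletion of your target may have changed despite correct PCRs. Germline recombination can leave controls carrying a null allele, while Cre silencing weakens knockouts. Test ear DNA for the deleted allele, and compare kidney target expression across rounds. Replace affected breeders.

Before more surgery, rerun the sera together by enzymatic creatinine assay and score the sections blind, to confirm that the injury really differed. Include purchased B6J males in the pilot: if they injure properly and yours don't, suspect the colony.

Then repeat once, blinded, with littermates and numbers based on the current spread. If protection remains absent despite good injury and deletion, the first result was probably an overestimate. Report all rounds.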